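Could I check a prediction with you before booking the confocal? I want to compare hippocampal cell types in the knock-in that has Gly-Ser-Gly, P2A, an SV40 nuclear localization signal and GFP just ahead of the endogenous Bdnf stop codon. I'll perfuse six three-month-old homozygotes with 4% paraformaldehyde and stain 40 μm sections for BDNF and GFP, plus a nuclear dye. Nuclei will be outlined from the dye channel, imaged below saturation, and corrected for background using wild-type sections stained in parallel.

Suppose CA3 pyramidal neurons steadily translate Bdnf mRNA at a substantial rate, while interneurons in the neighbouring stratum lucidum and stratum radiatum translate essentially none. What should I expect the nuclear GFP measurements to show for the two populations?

Each ribosome that completes the tagged Bdnf message should make one BDNF precursor and, usually, one separate GFP. BDNF enters the secretory pathway and travels, whereas GFP has no signal peptide and should enter the nucleus of the cell that made it. Under steady translation, GFP's long lifetime simply builds up the signal.

Incomplete P2A skipping could leave some GFP fused to BDNF and route it into vesicles. However, P2A with a Gly-Ser-Gly spacer is generally efficient, and most of the GFP would have to be diverted to erase a substantial nuclear signal. A minor fused fraction would only dim the pyramidal nuclei. Any fusion protein taken up by interneurons would sit in endosomes, where its localization signal cannot reach the nuclear import machinery. It could add some haze from mossy fibre boutons in stratum lucidum, which wild-type subtraction would miss, but thin optical sections through nuclear centres should largely exclude that.

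Processing could also distort the contrast. Paraformaldehyde dims native GFP and adds autofluorescence, but antibody staining and parallel wild-type sections address those effects. Sectioning and detergent open cells only after GFP has been crosslinked in place, so transfer between nuclei is implausible. Nuclear dye bleed-through and mounting-medium background are shared with the controls. Antibody penetration can fall off within 40 μm sections, but comparing cells at matched depths should keep this small relative to the difference proposed.

The expected result is clear nuclear GFP in CA3 pyramidal neurons, varying somewhat between cells, and background-corrected values scattered around zero in the interneurons of both layers. This should hold even for interneurons surrounded by intense BDNF staining in stratum lucidum, since that protein lies mainly in granule cell axons. The measurement reflects each cell's own translation averaged over GFP's lifetime, and the confocal booking can go ahead.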